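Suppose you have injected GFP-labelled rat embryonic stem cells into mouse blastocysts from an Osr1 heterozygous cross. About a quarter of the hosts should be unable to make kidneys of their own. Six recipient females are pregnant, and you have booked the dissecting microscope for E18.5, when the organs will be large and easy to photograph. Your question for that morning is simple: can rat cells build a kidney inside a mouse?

You would probably answer no, because the embryos capable of rescue would already be dead. Rescue takes roughly 30–40% rat cells in the tail, and such embryos reportedly do not survive beyond E14.5. So move your booking to E13.5. Genotype each host, measure its tail's GFP-positive percentage by flow cytometry, and plot kidney number against that percentage. The threshold rests on few embryos, so check it on your plot. If no null reaches that range, missing kidneys settle nothing. For later differentiation, culture the rudiments for five to seven days.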